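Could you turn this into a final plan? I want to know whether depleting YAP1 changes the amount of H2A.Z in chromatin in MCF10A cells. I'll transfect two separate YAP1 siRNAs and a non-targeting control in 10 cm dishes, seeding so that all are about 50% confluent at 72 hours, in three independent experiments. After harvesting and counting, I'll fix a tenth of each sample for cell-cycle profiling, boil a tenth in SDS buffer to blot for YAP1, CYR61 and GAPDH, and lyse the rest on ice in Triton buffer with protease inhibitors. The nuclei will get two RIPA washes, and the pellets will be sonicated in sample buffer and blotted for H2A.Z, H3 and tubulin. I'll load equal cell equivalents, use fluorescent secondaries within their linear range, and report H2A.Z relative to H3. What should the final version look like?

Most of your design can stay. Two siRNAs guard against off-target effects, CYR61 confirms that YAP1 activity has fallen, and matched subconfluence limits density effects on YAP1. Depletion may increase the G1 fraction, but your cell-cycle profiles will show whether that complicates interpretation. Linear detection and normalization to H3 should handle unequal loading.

That leaves the RIPA washes, where the useful question is how firmly each measured protein is held in the fraction you blot. H2A.Z and H3 are core histones with DNA wound around them, so they should stay with unsheared chromatin at about 150 mM salt while free histones wash away, as you intend. An indirectly bound protein such as YAP1 might well be lost (some labs see this and others do not), but your knockdown blot uses a whole-cell aliquot that never meets those washes. Neither measurement depends on preserving a weak interaction.

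Go ahead with the protocol as written. Harvest at 72 hours, take both aliquots, lyse the remainder in Triton, wash twice in RIPA and sonicate the pellet in sample buffer. Since fractionation does not behave identically in every lab, include the washes on your first blot to see that little histone escapes. Express H2A.Z/H3 relative to each experiment's control, look for agreement between the siRNAs across all three experiments, and interpret any shift alongside the cell-cycle profiles.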